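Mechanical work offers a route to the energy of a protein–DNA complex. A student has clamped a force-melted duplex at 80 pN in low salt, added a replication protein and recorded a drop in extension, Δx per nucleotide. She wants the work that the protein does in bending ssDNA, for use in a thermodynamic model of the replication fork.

Taking FΔx as bending work could assign about 1 kT per nucleotide to bending that never happened. To see why, follow the load.

Before binding, one strand carries F while its peeled complement hangs slack. The extension per nucleotide is

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

In 50 mM sodium, typical contour length, persistence length and stretch modulus are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm.

If protein couples the strands completely, they have equal extensions and hence equal tensions, which sum to F. Therefore

Δx = x(F) − x(F/2) ≈ 0.60 − 0.55 = 0.05 nm/nt.

Multiplying by 80 pN gives 4 pN·nm, although neither strand was compacted. Partial coupling gives less.

The derivation cannot tell whether this protein bridges strands. The student should compare her signal with the prediction, then repeat on a tether whose complement has been digested, matching force, buffer and occupancy. She should calculate work only from that single strand, using several forces because tension suppresses compaction.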